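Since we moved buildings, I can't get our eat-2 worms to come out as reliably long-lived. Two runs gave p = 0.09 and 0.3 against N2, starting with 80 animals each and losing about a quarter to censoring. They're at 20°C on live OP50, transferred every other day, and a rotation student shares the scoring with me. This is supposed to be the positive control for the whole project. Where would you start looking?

I'd start with the food, because eat-2 longevity depends on the bacteria, and lawns easily change after a move. However, two nonsignificant runs don't show that the effect has gone. Sixty deaths per group should usually reveal a 25% extension, but can miss 10%.

First overlay your old and new curves. If mainly eat-2 has shifted, suspect food or the stock. If N2 has moved too, suspect temperature, plates or scoring.

Restreak OP50 from frozen stock and standardise seeding volume, lawn age and plate batch. Count pumping in ten young adults per strain today: N2 should exceed roughly 200 pumps a minute, with eat-2 far slower. Near-normal pumping suggests a mix-up or suppressor, and I'd thaw both strains afresh regardless. Leave a temperature logger on your shelf for several days, since a degree or two changes lifespan appreciably.

Then have the student and yourself independently score the same coded plates. Agree on touch responses and censoring, and check whether losses differ by strain or scorer. Pick both strains as L4s and count from adulthood, because eat-2 develops slowly.

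Repeat blind with 120 to 150 animals per strain, ideally in three independent runs. If fresh, slow-pumping eat-2 still shows little extension, use daf-2(e1370) as a general positive control, or bacterial dilution if the project specifically needs dietary restriction.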